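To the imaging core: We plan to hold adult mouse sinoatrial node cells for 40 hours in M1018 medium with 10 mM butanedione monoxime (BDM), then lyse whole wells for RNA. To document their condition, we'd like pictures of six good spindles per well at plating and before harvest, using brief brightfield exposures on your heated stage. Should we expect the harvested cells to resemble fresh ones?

Light damage is the usual concern with repeat imaging, but two brief brightfield sessions make it unlikely. What catches our attention is that the subjects are chosen anew at each visit. If one subgroup becomes overrepresented, its traits get credited to everybody. Fly geneticists meet this with slow-growing cells that, for unknown reasons, occupy more of the developing wing in females: a sample that happens to be rich in females can look like a successful rescue.

Your overrepresented subgroup would be the cells that tolerate culture best. The pictures will probably look reassuring, but the lysate will include all their neighbours, and you could mistake RNA from deteriorating cells for a normal pacemaker profile.

Be prepared for shorter cells and fewer spindles. Across whole fields, BDM cultures can round up by 40 hours much as unsupplemented ones do, despite a few fresh-looking cells. We suggest 20 µM (S)-nitro-blebbistatin from plating onward, which preserves both length and spindle fraction. Ordinary blebbistatin, at about 6.5 µM, keeps length but loses a few spindles.

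The reason isn't known and experience differs between labs, so first send us three isolations, each divided among these drugs and plain medium. We'll image random wide fields at 0 and 40 hours and report length, cell density and spindle percentage, with rounded cells in the denominator.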